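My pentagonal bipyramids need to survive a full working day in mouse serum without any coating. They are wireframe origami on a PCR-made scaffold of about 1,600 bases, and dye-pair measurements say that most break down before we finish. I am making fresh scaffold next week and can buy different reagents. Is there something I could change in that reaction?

Yes, swap 15–20% of all four dNTPs for α-thio-dNTPs, keeping each base at 200 µM overall. Start at 20%. Expect about half the particles to last ten hours, instead of about a quarter. More sulfur sounds safer, but assembly gives out long before amplification does. At 35% some scaffold stays unfolded, and at 50% a decent PCR band can yield misfolded, fragile particles. Don't rely on more staples to fix that. Since the best share may vary with design, image yours alongside ordinary particles and confirm the gain with your dye pair.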